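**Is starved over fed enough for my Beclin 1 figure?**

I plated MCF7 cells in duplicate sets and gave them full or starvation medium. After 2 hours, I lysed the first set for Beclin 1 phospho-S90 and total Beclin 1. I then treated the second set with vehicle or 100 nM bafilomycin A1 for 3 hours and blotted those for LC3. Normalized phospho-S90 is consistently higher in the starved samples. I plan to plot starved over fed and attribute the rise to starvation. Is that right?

**Best answer**

Yes, that is the right calculation and the right reading. What settles it is that your phosphorylation samples were already lysed before any bafilomycin was used.

I would answer differently if you had reprobed the treated wells from your second set. Three hours at 100 nM is enough for bafilomycin to bring up phospho-S90 in fed cells, so using them as the reference can shrink the apparent starvation response. Reactive oxygen species are the suspected link, because N-acetylcysteine prevents the effect, although the mechanism isn't firmly established. None of this can affect cells that never encountered the drug.

Go ahead and calculate P = phospho-S90/total Beclin 1 for the first set, and plot P(starved)/P(fed) for each biological replicate. No extra treatment groups are needed for that claim.

For the second set, estimate flux in each medium as loading-normalized LC3-II with bafilomycin minus that with vehicle. Give both harvest times in the legend, since the two measurements cover different stages of starvation.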